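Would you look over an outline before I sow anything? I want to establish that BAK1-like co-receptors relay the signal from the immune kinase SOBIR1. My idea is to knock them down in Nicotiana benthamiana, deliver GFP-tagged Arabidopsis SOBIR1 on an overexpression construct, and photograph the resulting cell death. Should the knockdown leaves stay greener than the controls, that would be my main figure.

Your figure needs a receptor blot beside it. Silencing these co-receptors in N. benthamiana cuts the accumulation of transiently overexpressed SOBIR1, so green leaves alone cannot demonstrate a broken relay.

Around 40 hours after infiltration, pull down GFP from equal total protein, since crude extracts may show no SOBIR1. Include an unrelated, differently sized membrane GFP fusion to reveal any general expression problem.

If SOBIR1 is scarcer, use unsilenced plants and co-express the interfering BAK1 variants D416N or C408Y, with wild-type BAK1 and a neutral construct for comparison. On day two, divide the immunoprecipitated receptor's Pro-Q Diamond phosphoprotein signal by its Sypro Ruby protein signal, and confirm that receptor amounts are similar. Score death on day three. Reductions in both readouts relative to wild-type BAK1 then support a signalling role.

"Does anyone actually know why the receptor goes down?"

The reason isn't settled. The co-receptors might stabilise it, or the badly stunted plants might express introduced genes poorly. Both would confound your photographs, so sow enough for the blot and a spare unsilenced batch.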